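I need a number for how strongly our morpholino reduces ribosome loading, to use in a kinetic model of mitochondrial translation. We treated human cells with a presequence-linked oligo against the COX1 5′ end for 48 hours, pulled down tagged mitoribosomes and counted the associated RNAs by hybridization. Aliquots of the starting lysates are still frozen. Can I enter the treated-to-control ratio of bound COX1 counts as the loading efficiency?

Measure those lysates first. Your ratio combines loading with the amount of RNA available, and this non-cleaving treatment can sharply reduce COX1 mRNA soon after it reaches cultured human cells. Ignoring that would overstate the loading defect.

1. Count input COX1, a nuclear reference and several untargeted mitochondrial transcripts. Calculate the treated-to-control change against each reference. A COX1 decrease against both kinds, with constant mitochondrial DNA copy number, indicates selective depletion.
2. Adjust bound counts for ribosome recovery, then calculate relative loading = fold change in bound COX1 ÷ fold change in input COX1. This is the number your model needs. If bound and input RNA fall equally, association per remaining transcript is unchanged.
3. Repeat with matched input and pulldown samples taken a few hours after treatment. Favor these, because dividing by a badly depleted input is noisy. Follow total RNA through 72 hours, but assess specificity within 48, before other messages begin slipping.
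4. Verify the translation block by pulse-labeling mitochondrial proteins in emetine. COX1 synthesis should be down within three hours.
5. Process a control morpholino directed about 200 nucleotides into COX1. Confirm that it allows synthesis. It should also leave input RNA unaffected.
6. Before making abundance depend on translation in your model, assay RNA and synthesis after thiamphenicol, separately and combined with the blocker. That dependence is a hypothesis. Ribosome inhibitors yield falling, rising or steady COX1 mRNA in different laboratories, and no one has established why. Failure to reproduce the loss with the drug would not invalidate it.

With findings this mixed, use your own measured depletion. Do not borrow values from isolated mitochondria, where the RNA persists, or apply COX1's correction to other targets, which each need measuring. Finally, add a faster decay term only if half-life measurements justify it, since quality-control degradation remains unproven.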